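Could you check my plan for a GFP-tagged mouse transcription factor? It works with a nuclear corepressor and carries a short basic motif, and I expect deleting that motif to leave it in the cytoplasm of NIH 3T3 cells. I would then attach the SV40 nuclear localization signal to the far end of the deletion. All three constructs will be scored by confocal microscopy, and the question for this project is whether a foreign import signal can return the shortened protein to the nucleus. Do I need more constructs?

Your three constructs are enough. An added nuclear localization signal (NLS) can mislead when restored co-immunoprecipitation is taken to mean that the deleted motif serves only for import. The added signal can bring back association with a partner even where a single change in the native motif would remove it from a protein that stays nuclear. You are asking only where the protein goes, and imaging answers that with no claim about the corepressor.

1. Transfect wild type, the deletion and the deletion with the added NLS in parallel.
2. Check by western blot that each fusion is intact, since free GFP enters the nucleus unaided.
3. Stain the DNA and image cells of similar brightness with identical settings.
4. Subtract background, and divide mean nuclear fluorescence by mean cytoplasmic fluorescence for each cell.
5. Compare the constructs across independent transfections.

If the deletion is cytoplasmic and the added signal brings it back, report that an import signal is sufficient to restore its nuclear localization. Go ahead with the design as it stands.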